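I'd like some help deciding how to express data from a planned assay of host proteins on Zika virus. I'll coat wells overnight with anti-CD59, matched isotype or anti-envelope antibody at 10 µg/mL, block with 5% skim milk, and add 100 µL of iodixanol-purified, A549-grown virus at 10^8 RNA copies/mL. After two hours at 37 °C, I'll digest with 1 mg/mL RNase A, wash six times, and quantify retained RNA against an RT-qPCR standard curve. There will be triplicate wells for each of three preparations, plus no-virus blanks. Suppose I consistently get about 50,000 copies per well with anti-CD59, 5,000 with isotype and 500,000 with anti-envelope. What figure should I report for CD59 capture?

A capture assay counts the viral RNA retained by an antibody, plus whatever sticks to the coated, blocked well regardless of specificity. RNase removes exposed RNA, so the signal represents protected genomes. Because PCR is so sensitive, sticking could look like capture, but your matched isotype measures it under the same conditions. At 5,000 copies, it accounts for only a tenth of the anti-CD59 signal. The anti-CD59 wells would have to be ten times stickier for an unrelated reason to explain the result, which is unlikely with matched antibodies, milk blocking and six washes. You can simply subtract that background.

Each well receives 0.1 mL at 10^8 copies/mL, or 10^7 copies. Specific capture is 50,000 minus 5,000, so I would report **45,000 copies per well, or 0.45% of input, with a signal tenfold above isotype**.

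For context, anti-envelope captures a net 495,000 copies, about 5% of input, making CD59 capture about 9% of the positive control. These are recoveries under your conditions and should not be described as the percentage of virions carrying CD59, since capture depends on antibody affinity and epitope abundance, and even anti-envelope retains only a small share.

Average the triplicates within each preparation, subtract that preparation's isotype value, and give the mean and standard deviation with n = 3. Show the individual preparations alongside the isotype, anti-envelope and blank values.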